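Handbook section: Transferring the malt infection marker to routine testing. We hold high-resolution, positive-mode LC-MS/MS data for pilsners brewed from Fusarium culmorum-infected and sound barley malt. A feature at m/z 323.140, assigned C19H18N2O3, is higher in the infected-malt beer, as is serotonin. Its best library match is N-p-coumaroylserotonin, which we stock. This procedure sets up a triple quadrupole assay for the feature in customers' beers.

An amide's precursor mass stays the same whichever half carries an oxygen, but its acyl fragment shifts by 15.995 Da. Neither elevated serotonin nor a good library score locates that oxygen.

1. Read the acyl ion in the beer's own spectrum first, because it determines the transition. Expect cinnamoyl at 131.050 in this material. Coumaroylserotonin gives 147.044, so tuning on it could miss the marker.
2. Subtract the acyl ion from the precursor to obtain the amine's mass. A loss of 192.090 fits serotonin plus one oxygen.
3. If cinnamoyl is present, optimize 323.1 → 131.05 on infected-beer extract, since that contains the actual analyte. Test 103.05 and 77.04 as qualifiers.
4. Spike in coumaroylserotonin while also recording 323.1 → 147.04. A separate peak with a different acyl ion excludes the library identity.
5. Confirm coelution with the original feature and elevation over control beer, so that you track the intended marker.
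6. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative, because the amine is unconfirmed. Recheck each new matrix, as the supporting evidence is narrow.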